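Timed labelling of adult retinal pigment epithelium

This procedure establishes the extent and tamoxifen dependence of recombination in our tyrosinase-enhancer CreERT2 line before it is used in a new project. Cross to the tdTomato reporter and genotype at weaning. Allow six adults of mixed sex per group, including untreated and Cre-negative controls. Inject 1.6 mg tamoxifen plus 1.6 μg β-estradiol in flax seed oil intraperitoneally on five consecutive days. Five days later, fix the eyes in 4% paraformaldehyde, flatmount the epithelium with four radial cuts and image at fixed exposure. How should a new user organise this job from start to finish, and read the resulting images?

I'd start with the breeding, since that takes longest. I need Cre-positive reporter mice for dosed and untreated groups, plus Cre-negative reporter littermates, all genotyped at weaning and balanced for sex. I'd keep coat colour comparable and house untreated animals separately so that they cannot pick up tamoxifen from dosed cage mates.

Could the reporter recombine without tamoxifen? Sensitive tdTomato reporters can, but the untreated Cre-positive group measures exactly that, and leak would have to be substantial to obscure induction. Could melanin or autofluorescence mislead me? Pigment dims the signal, but tdTomato is bright, and Cre-negative eyes show the background. Five days after the last dose should also allow ample protein to accumulate, so I see no reason to change the design.

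I'd dissolve the tamoxifen and estradiol fully, protect the solution from light, inject on days one to five while monitoring weight, and collect on day ten. After marking orientation and fixing the eyes, roughly an hour being a reasonable starting point, I'd remove the cornea, lens and neural retina, make the four cuts and mount with the epithelium facing the coverslip. Phalloidin or ZO-1 in another channel would give me cell outlines. I'd set exposure on a bright dosed sample without saturation, then hold it constant for whole-mount scans and matched central and peripheral fields.

To read the images, I'd set the threshold from Cre-negative eyes and score the percentage of polygonal epithelial cells that are red. I'd count cells, since many have two nuclei, exclude torn edges and any signal beneath the monolayer, and summarise per mouse. The dosed percentage gives the extent of recombination, the untreated percentage gives leak, and their difference shows tamoxifen dependence. Widespread, possibly mosaic labelling with few or no red cells in untreated eyes would mean the line works as intended.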